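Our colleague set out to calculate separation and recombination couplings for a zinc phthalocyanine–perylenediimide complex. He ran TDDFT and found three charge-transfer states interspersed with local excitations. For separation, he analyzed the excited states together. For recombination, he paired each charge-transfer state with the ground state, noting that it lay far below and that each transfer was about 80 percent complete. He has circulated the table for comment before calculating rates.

The recombination column needs recomputing, because the shortcut was taken where it can do most harm. In two-state fragment charge difference, the coupling scales with the energy gap times the off-diagonal charge difference. Mixing with other excitations can corrupt the latter, and a wide gap enlarges the damage. Overestimates can reach 30- to 100-fold, or three to four orders of magnitude in rate. Separation couplings are less sensitive, changing up to about threefold in either direction. A purity of 80 percent offers no assurance.

He should put the ground state into one donor-minus-acceptor charge matrix with all low-lying local and charge-transfer states, including the bright ones. After diagonalizing it, he should assign eigenvalues near 0 to a neutral block and those near ±2 to charge-transfer blocks. Transforming the adiabatic Hamiltonian and rediagonalizing within blocks leaves the couplings between them.

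Reports from other labs are mixed, and some of his values may survive. He should check each channel, extend the state set until the values level off, and compare the eventual rates with measured kinetics.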